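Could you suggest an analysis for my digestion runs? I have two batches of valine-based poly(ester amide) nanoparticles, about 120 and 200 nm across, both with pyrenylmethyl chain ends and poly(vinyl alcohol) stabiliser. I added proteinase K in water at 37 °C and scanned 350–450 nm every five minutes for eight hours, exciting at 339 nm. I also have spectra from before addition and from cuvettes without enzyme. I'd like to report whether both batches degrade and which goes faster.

Your spectra come from labels that already sense water-like surroundings in the intact particles, so expect I(387)/I(376) to begin around 0.61 and increase with cleavage to about 0.67–0.69. Waiting for the textbook decrease would mislead you.

Subtract each batch's starting ratio and plot every time point. A rise missing from your enzyme-free cuvettes is evidence of degradation. Report whichever batch peaks sooner as faster. Avoid comparing the eight-hour values, because the ratio can sag while digestion proceeds. That sag does not mean recovery, and the maximum does not mean digestion has finished.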